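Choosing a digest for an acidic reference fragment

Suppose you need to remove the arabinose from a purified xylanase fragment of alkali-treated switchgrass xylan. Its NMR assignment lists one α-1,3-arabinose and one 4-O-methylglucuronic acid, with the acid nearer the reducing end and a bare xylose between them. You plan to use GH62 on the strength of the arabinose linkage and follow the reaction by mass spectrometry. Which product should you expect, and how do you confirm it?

Expect the same acidic fragment without its arabinose. The prediction from linkage is sound for this substrate.

Such predictions can fail when side chains occupy adjoining xyloses. At least one GH62 leaves consecutive single arabinoses in grass xylan fragments, and it also spares the arabinose in a fragment with the methylated acid on the very next xylose towards the reducing end. Reports from different groups conflict, so those substrates call for a GH51 comparison and a trial of your enzymes on known fragments. Here, however, a bare xylose separates the side chains, and that same GH62 removes the arabinose from a fragment with this spacing.

Follow the ordinary procedure.

1. Dissolve a little of the fragment in the buffer recommended for your enzyme and divide it between two tubes.

2. Add GH62 to one tube at 2 μM, and add the same volume of buffer to the other. The second tube will reveal any breakdown caused by handling.

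3. Incubate both for 24 h at 21 °C.

4. Remove the protein, desalt the samples and record their spectra with identical settings. Look for loss of the starting ion and appearance of a product lighter by 132 Da, the mass of one pentose residue. The methylglucuronic acid should remain attached.

5. If much starting material remains, look for routine faults such as the wrong pH, a dilution error or an inactive enzyme stock. If further pentoses are lost, check the preparation for contaminating xylanase or xylosidase.

Once the treated tube shows the expected loss and the control is unchanged, digest the rest of the batch with GH62 alone.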